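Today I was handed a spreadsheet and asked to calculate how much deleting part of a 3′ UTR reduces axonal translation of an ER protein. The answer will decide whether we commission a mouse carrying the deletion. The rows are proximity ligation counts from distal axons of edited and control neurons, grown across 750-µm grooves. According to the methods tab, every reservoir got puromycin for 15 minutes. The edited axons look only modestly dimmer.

I can divide one mean by the other, but would that measure axonal translation? The somata were labelled as well, and a somatic pulse by itself can give puncta past grooves this long. The required speed is just 0.83 µm/s, ordinary for fast transport. A shared somatic contribution could be masking a severe local defect. Equally, the deletion might only lower somatic output. I can't separate those from this spreadsheet.

For each genotype I need fresh chambers with puromycin on the axons alone, plus images proving that their somata stayed unlabelled. That gives A. I also need the mirror experiment, with puromycin on somata alone and both sides imaged, for S. Axons blocked with inhibitor before an axonal pulse give B. I'll specify lower volume wherever the drug goes, identical timing and immediate fixation, then score puncta per tubulin area at matched distances across independent cultures.

The comparison for the mouse decision is edited A − B against control A − B. I won't subtract S, because A contains no labelled somata. Nor can I rescue the old counts with a borrowed correction factor, since crossover is known from only one protein. My S chambers will show ours.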